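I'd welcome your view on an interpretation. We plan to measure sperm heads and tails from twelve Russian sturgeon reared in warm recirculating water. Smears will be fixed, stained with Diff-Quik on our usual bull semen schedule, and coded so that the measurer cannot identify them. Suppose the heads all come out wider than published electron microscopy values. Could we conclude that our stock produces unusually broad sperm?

Observer bias is the usual objection, but your coding largely deals with it. The difficulty is that your cells and the reference cells reach the microscope by different routes, and yours was developed for another species. Whenever preparation changes a specimen's size, that change gets added to any biological difference. Treating all your specimens alike can make them agree with one another while leaving every one wrong.

In this comparison, the staining pushes head width upwards, which is just the result you would attribute to the stock. Perfectly ordinary males could produce it, so you couldn't draw that conclusion. Nor could you subtract the error, since neither its size nor its mechanism is established.

Russian sturgeon sperm heads swell in Diff-Quik even when fixed. Five seconds per solution spares them but barely shows the tails, and no tested schedule achieves both aims. Plain eosin has the same fault.

Use Spermac, which shows both structures at close to their electron microscopy dimensions. Allow 5 minutes in its fixative, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with a tap-water wash after each. Air-dry, then measure about 30 cells per male at 1000×. Head widths around 1.3 to 1.5 µm would be unremarkable. Those reference values rest on few fish, so include conventionally reared males, stained with Spermac too, before calling yours unusual.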